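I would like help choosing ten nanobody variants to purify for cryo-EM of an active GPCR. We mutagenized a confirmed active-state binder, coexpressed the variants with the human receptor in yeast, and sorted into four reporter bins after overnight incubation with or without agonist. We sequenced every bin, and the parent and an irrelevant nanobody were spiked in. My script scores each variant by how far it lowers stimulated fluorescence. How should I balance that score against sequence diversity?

Check the sign of your score first, because it may be selecting dead variants. A coexpressed stabilizer competes with G protein but can also apparently chaperone receptor to the yeast surface. Depending on the pair, it may inhibit, or it may raise stimulated output twofold to more than tenfold with no basal change. In the latter case, variants that have lost binding look dimmer than the parent.

Estimate each variant's mean fluorescence from its bin distribution, weighting reads by the cells sorted into each bin. Subtract background and divide by the irrelevant control, separately with and without agonist. Then look at the parent's ratios and verify them in a clonal titration.

If the parent enhances, favor variants with higher stimulated output and control-level baseline. If it inhibits, keep your current direction. If it is neutral, sample both extremes. Only then choose for diversity.

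Retransform the finalists, test an unrelated receptor, and confirm an agonist-affinity shift before making grids. The evidence linking greater brightness to tighter binding is thin, so measure affinity directly.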